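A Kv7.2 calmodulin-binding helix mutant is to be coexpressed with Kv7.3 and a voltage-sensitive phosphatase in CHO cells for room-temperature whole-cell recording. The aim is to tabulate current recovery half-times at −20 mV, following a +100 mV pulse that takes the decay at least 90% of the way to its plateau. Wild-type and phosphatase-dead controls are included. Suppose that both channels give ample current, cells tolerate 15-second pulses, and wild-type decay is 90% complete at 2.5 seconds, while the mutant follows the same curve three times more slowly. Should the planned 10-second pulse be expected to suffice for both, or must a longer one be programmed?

The wild type reaches 90% of its decay in 2.5 seconds, and stretching the same curve threefold puts the mutant there at 7.5 seconds. A 10-second pulse leaves 2.5 seconds to spare. Put another way, the mutant at 10 seconds has progressed as far as the wild type at about 3.3 seconds, which is already beyond the criterion.

Pulse lengths chosen for wild-type channels work because phosphatase activity depletes PIP2 and the current settles before the pulse ends. A calmodulin-binding helix mutation could alter PIP2 sensitivity or gating enough to upset that timing. Here, though, the effect on the decay is specified. A slow extra component or a disproportionate initial lag would undermine simple scaling, but both are excluded by the mutant following the same curve. I don't even need to assume a single exponential. If it were one, the mutant's decay would be about 95% complete at 10 seconds.

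Could the remaining few percent matter for recovery? They might if the aim were to infer PIP2 resynthesis rates from a fully depleted membrane, since equal fractional current decay need not mean equal lipid levels. The stated aim is narrower, namely to tabulate recovery half-times after a pulse that achieves at least 90% of the decay, and both channels meet that definition.

The practical concerns are covered too. Ample current makes the recovery measurable, and the phosphatase-dead control will show changes caused by the depolarisation itself. Cells that tolerate 15 seconds at +100 mV should tolerate 10, although that tolerance is no reason to hold them there longer. Expression will vary between cells, but the mutant would have to be a further third slower to miss the threshold, and nothing supplied suggests that it is.

The planned 10-second pulse should suffice for both channels, and I would leave it as programmed.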